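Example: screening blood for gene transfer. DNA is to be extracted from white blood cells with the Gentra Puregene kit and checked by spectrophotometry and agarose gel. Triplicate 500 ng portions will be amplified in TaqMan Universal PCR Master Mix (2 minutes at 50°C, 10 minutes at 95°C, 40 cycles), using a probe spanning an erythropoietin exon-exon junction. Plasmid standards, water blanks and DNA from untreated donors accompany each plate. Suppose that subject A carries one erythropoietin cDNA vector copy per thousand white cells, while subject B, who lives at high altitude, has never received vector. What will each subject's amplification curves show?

The fluorescence comes from cleavage of a probe bound across joined exons, so I need to ask who has that sequence in amplifiable form. At about 6.5 pg per cell, 500 ng represents roughly 77,000 cells, giving A about 75 to 80 vector copies per well, comfortably above sampling dropout.

Could altitude give B the same junction? Hypoxia raises spliced erythropoietin mRNA, but mainly in the kidney. This is purified leukocyte DNA, and there is no reverse transcription step, so stray RNA should contribute nothing. B's own gene has an intron interrupting the probe site.

Could that gene hide A's signal? Its roughly 150,000 copies might compete for primers if they flank a short intron. Junction assays normally disfavour that longer product, and I would need heavy co-amplification to lose 80 copies. A plasmid standard diluted in donor DNA would show any delay.

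I expect all three of A's wells to rise clearly, crossing threshold at roughly cycles 32 to 35, near standards of similar copy number. B's curves should stay flat through 40 cycles, like the untreated donors and water blanks, regardless of altitude.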